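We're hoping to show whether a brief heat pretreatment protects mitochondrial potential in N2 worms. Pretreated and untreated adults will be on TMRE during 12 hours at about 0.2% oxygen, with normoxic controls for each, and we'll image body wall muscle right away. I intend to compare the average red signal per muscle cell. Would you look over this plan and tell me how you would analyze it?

Your wild-type worms will carry TMRE through severe hypoxia, which produces stained puncta. In muscle, nearly all overlap mitochondrial protein aggregates, and whether their brightness means potential is unknown. Don't trust the average or strip them out by default. Count them blind in each group and, if they're common, test the pretreatment effect with and without them, keeping detection identical. If your answer changes, give hypoxic worms FCCP and check that ordinary staining collapses. Try exclusion only if the puncta survive. If they vanish, they may be real signal, so report both answers and leave protection unresolved.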